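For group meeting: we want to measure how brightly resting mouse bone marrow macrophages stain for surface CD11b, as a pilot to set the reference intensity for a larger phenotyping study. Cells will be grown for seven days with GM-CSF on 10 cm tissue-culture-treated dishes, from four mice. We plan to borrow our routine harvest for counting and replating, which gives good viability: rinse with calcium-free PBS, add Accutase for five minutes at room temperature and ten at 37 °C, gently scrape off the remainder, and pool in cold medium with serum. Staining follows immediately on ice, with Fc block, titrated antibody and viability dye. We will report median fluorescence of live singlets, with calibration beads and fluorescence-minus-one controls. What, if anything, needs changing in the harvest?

So the number we want is the CD11b on a resting cell, and the harvest has to leave that alone. Good viability tells us the membranes survive, which is all that counting needs. The staining looks well covered, with Fc block, titration, dead-cell exclusion and beads, but all of that comes after detachment.

The calcium-free rinse is brief and just starts loosening adhesion. Scraping will damage some cells, but the viability dye excludes those, and pooling means we keep the most adherent ones.

Then there's Accutase. It's gentle, but it works by cutting proteins, and CD11b is an exposed integrin chain that helps these cells grip the dish. Fifteen minutes could remove some of our epitope. I don't know how sensitive this clone's site is, but cold serum won't reverse cleavage, and staining straight away on ice allows no recovery. The cells could still be uniformly positive while the median is substantially low.

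And what about the ten minutes at 37 °C? Myeloid cells hold CD11b internally and can move it to the surface within minutes when disturbed, so warm detachment could push the signal up. We can't count on those effects cancelling. Neither beads nor fluorescence-minus-one controls would reveal them, and four mice would simply reproduce the bias, which would then become our reference.

Cold EDTA avoids the protease and suppresses trafficking. It may cost some yield on treated plastic, but a 10 cm dish should provide far more cells than we need. It also strips cations that some integrin epitopes depend on, so it should be washed out.

I'd replace the Accutase with ice-cold PBS containing 5 mM EDTA for about fifteen minutes, scrape gently, and wash into cold medium before staining. Then we should keep that same harvest for the larger study.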